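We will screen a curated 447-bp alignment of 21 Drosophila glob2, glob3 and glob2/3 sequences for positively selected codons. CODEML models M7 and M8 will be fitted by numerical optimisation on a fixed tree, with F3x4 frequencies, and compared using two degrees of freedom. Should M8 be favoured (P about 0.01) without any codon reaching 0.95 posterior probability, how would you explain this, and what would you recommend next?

Let's start with what each result measures. P near 0.01 on two degrees of freedom means twice the log-likelihood difference is about 9.2. That evidence is pooled over 149 codons, whereas each posterior asks whether one particular codon belongs to the extra class. With 21 sequences, several codons can each contribute modest support without any reaching 0.95.

Could the optimiser have produced the gap? We would need M7 to have stalled roughly 1.6 log-likelihood units short to lose significance at 0.05. That is possible but not the usual outcome, and restarts check it cheaply. The two-degree reference itself tends to be conservative.

We should also ask what the extra class is fitting. M8 can beat M7 by accommodating nearly neutral sites that the beta distribution describes poorly. That would matter if its estimated omega sits near one, and much less if it is clearly higher.

So we would read this as gene-level evidence for an extra class of fast-evolving codons, consistent with positive selection if its omega exceeds one, with too little information to identify individual sites. The two results do not conflict. Next we would rerun both models from several starting values, inspect the class's omega and proportion, and compare M8 with M8a, which fixes that omega at one. If the signal holds, we would report the highest Bayes empirical Bayes posteriors as candidates only, keep the 0.95 threshold, and add species to improve site-level power.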